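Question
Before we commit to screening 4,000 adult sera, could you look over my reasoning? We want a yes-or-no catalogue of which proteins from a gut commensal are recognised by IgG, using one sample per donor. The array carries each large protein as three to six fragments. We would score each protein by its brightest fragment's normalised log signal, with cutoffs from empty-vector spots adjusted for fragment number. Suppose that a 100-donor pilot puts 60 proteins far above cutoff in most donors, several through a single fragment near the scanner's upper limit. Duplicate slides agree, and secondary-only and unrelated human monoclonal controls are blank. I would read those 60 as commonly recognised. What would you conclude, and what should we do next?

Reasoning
The proposed reading is that 60 proteins are commonly recognised by serum IgG. It holds unless something other than antibody recognition would light the same spots in most donors.

Printing faults or dust could produce an isolated bright fragment, but would hardly recur across duplicate slides and donors. Direct binding of the detection reagent is excluded by the blank secondary-only control. Antibodies against expression-system material would also light the empty-vector spots, which set the cutoff. Taking the brightest fragment gives large proteins more chances to pass, but the cutoff allows for fragment number, and these signals are far above it.

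The more serious alternative is a bacterial protein that captures IgG regardless of specificity, as proteins A and G are known to do. That would give a very bright, reproducible signal from one domain in nearly everyone, and could leave the secondary-only slide blank. However, a general IgG-binding domain should also capture unrelated human monoclonal antibody, and those controls are blank. The design therefore already tests this explanation, and the result goes against it. A binder restricted to a subclass or variable-region family absent from the controls remains a small risk for an individual entry, but is an implausible account of 60 proteins and would not change how the screen is run.

Recognition through a single fragment is otherwise unsurprising, since dominant epitopes often cluster in one region, and averaging across fragments would hide them. Signals near the scanner's limit would compromise a ranking of response strength, but cannot turn a yes into a no. Widespread reactivity is also plausible for an organism that adults may have carried for years.

Antibodies raised against related bacteria could give the same pattern, and one sample per donor cannot establish their origin or persistence. The catalogue claims neither, and cross-reactive binding still counts as recognition.

It is reasonable to conclude, with good confidence, that the 60 proteins as displayed on this array are commonly recognised by adult IgG. The screen of 4,000 sera should proceed with the present scoring and controls.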